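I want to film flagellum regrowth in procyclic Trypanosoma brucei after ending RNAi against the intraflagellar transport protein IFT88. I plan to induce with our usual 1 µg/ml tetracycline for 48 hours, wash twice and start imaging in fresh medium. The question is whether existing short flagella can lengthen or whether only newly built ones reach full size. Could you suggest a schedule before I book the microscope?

First find the smallest inducer dose that gives the full flagellar defect, and check that washing ends the knockdown. Otherwise, a flagellum that stays short on film cannot tell you whether it is able to lengthen.

Your usual dose may be far more than you need. One bloodstream-form VSG RNAi line arrests maximally at 300 pg/ml doxycycline and regrows after a 12-hour pulse and a wash. Tetracycline takes about 2 ng/ml there and is less consistent. Procyclics induced for 48 hours may behave differently, and lowering the dose won't necessarily improve their recovery.

Try 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline beside your usual induction, going higher if necessary. At 48 hours, wash half of each culture into inducer-free medium. Follow flagellar length, cell counts and IFT88 mRNA in both halves for at least three days, allowing for a lag.

Choose the lowest dose that maintains the full defect in the unwashed half, and book the microscope for the period when IFT88 mRNA returns in the washed half.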